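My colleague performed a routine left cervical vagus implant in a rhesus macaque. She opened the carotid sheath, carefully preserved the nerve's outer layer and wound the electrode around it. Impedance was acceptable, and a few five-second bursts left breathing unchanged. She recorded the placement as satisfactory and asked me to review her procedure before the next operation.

Calling this satisfactory could approve a cuff that also holds the sympathetic trunk, which in this species may touch the vagus or lie within the layer she preserved. Impedance cannot exclude that. She should identify the trunk microscopically and move it clear before cuffing, entering any shared epineurium without damaging fascicles.

Her bursts also ended too soon, because respiratory slowing takes roughly 15 seconds. She should use 30-second trains under propofol with spontaneous respiration, seeking repeatable slowing above 20% and minimal heart rate change. A faster pulse, though inconclusive, warrants checking for sympathetic tissue, reseating and retesting.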